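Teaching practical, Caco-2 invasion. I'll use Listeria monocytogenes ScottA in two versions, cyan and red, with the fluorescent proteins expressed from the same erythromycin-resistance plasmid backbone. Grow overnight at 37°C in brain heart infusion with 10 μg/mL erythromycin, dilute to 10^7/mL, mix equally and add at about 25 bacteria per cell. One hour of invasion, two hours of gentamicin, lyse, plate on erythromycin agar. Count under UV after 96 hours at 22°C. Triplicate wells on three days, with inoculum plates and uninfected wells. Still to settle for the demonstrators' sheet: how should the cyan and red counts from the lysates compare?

A well of roughly 200,000 cells receives five million bacteria, half of each colour. Recovery of roughly 0.1–1% would give 5,000–50,000 colony-forming units, ample for dilution plating and too few for serious competition inside the monolayer.

Fluorescent protein production could burden the bacteria, but a shared cost cancels because both versions have the same parent and plasmid backbone. Only a difference between colours matters. The assay allows roughly two or three doublings, so even a 10% growth difference would shift the ratio by only about 15–25%. A twofold skew would need a substantial colour-specific entry defect, which these cytoplasmic labels are unlikely to cause.

Plasmid loss also has little opportunity, since selection is absent for only three hours. Red proteins can mature slowly, but 96 hours at 22°C should allow both colours to develop, and the inoculum plates will confirm that both are scorable.

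The sheet should predict approximately equal cyan and red counts, about 1:1, or more exactly the ratio on the inoculum plates. Dividing the lysate ratio by the inoculum ratio should give about 1. With 100 colonies of each colour, splits such as 45:55 are ordinary counting scatter. Uninfected wells should give no colonies.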